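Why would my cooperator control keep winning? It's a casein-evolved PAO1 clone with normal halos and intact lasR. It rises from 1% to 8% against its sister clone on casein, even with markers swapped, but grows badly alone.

Your control is most likely a cheat, and I'd suspect an rpoS mutation first. Rising from rare while growing badly alone is what you'd expect from a clone that uses its sister's enzymes and contributes less itself, and the swap rules out a marker effect. Halos mainly report LasB, but growth on casein also needs the secreted aminopeptidase PaAP, which requires RpoS as well as LasR.

The quickest test is to patch the clone, its sister, the ancestor and a known rpoS mutant onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG). Little or no growth after 24 hours at 37 °C points to RpoS loss. Sequence rpoS too, since partial mutants can pass.

If rpoS is intact, the clone may make protease late or at a reduced level and still clear milk. Grow the clone, its sister and the ancestor on casamino acids, where protease isn't needed, and measure supernatant activity per OD in late exponential and stationary phase. Use azocasein for endoprotease and elastin Congo red for LasB, with at least three cultures each. Neither reports PaAP. Alongside, grow the clone on casein with and without a little purified elastase or about 10% filtered sister supernatant, including a boiled supernatant control for nutrient carryover. Low or late activity, normal growth on casamino acids and rescue by active enzyme would make a strong case.

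Either way, compete the pair from 1%, 50% and 90% on both casein and casamino acids. A cheat should lose most of its advantage on casamino acids, though RpoS loss can bring other growth benefits. On casein it should depress total yield and usually gain less when common. Record absolute CFU as well as proportions, so you can see whether the sister is harmed.

If rpoS and protease are normal, the clone may depend on its sister for something else, such as pyoverdine or a metabolite. Rescue by added iron points to the former, and rescue by boiled supernatant alone warrants testing for an amino acid requirement on glucose minimal medium. If the sister's counts actually fall, spot the clone's filtered supernatant on a sister lawn, since superinfective Pf4 phage can burden its carrier while hurting competitors more.

Sequencing both genomes against the ancestor is the best next step whichever result you get. Check that they match at psdR, since its loss improves peptide uptake and skews competitions. Meanwhile, use the ancestor as your cooperator control, and qualify any replacement by NAG growth, liquid protease activity and growth alone on casein.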